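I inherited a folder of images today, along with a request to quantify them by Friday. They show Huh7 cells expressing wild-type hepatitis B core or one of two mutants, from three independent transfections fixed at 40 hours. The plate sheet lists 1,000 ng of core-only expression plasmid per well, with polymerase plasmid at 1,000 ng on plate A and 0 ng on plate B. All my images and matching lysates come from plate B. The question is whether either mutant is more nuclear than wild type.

Plate B received no polymerase, and the core-only vector cannot supply any. Had these images come from plate A, I would worry that the 1:1 mix was holding core in the cytoplasm and muting a nuclear phenotype. I would then ask for a repeat with polymerase below a fifth of the core plasmid mass. My samples are free of that influence, so I can get on with counting.

I'll confirm that one antibody was used throughout and have someone mask the filenames. For each sample in each transfection, I'll sort about 500 core-positive cells into mainly nuclear, mainly cytoplasmic and mixed groups.

My reference will be plate B's own wild type. Some nuclear signal at 40 hours would be unsurprising, and I'll look at our dose and time baseline for context. I'll also blot the lysates, since a poorly expressed mutant could look nuclear simply because there is less of it. If levels are comparable and a shift repeats, I'll report it as observed and suggest fractionation for confirmation.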